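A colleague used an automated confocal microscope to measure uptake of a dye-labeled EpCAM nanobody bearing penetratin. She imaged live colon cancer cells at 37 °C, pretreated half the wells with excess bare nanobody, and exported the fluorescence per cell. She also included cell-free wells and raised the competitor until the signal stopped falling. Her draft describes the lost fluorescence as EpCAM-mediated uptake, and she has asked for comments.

Most people would start with the same subtraction and consider it conservative. With penetratin on the probe, however, bare nanobody may also reduce binding that has nothing to do with EpCAM. The lost fluorescence can then exceed the receptor's true contribution. Her controls would miss this, since cell-free wells report only sticking to the plate, and displaceable background can reach a plateau too.

The revision that matters most is to image EpCAM knockout cells with and without pretreatment, on the same plate as the parental line. Cell density, doses, incubation and acquisition settings should be identical. She should calculate the fluorescence lost per cell in each line and deduct the knockout's loss from the parental loss. That remainder, divided by the unblocked parental signal, estimates the receptor's share, with error from all four groups.

Support for this approach comes from a single radiolabeled nanobody, and the arithmetic has not been independently verified. Similar brightness in the two pretreated groups would support it here. If she cannot obtain negative cells, the draft should claim only "blockable uptake."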